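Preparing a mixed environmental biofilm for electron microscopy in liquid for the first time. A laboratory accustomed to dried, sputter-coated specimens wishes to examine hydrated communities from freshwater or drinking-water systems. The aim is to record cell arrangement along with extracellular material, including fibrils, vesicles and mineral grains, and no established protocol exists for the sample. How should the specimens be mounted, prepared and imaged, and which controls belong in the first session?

I would grow the biofilm directly on silicon nitride windows, fix it, label it with positively charged gold, counterstain some windows for vesicles and image in liquid with backscattered electrons. Use atmospheric SEM dishes, or wet-SEM capsules in your existing microscope. Only the first few micrometres above the membrane are visible, and fine fibrils must lie much closer, so thin growth matters most.

Expose several windows to source water and sample over days to weeks, allowing longer for drinking water. For established biofilm, settle gently teased fragments onto poly-L-lysine-coated windows for 30 to 60 minutes, accepting some loss of arrangement. Never touch the membrane or let it dry.

Image one specimen unstained in its own water first, because minerals show naturally and become hard to distinguish after staining. Fix the others in 2% glutaraldehyde in 10 to 20 mM HEPES, near the source pH, for 30 minutes. Rinse, quench with 50 mM glycine, apply positively charged 1.4 nm gold at a few micromolar for 20 minutes, wash and gold-enhance for about 5 minutes. Where minerals matter, avoid phosphate and acidic stains, which can respectively add and dissolve them.

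Gold shows cells and fibrils but can leave vesicles indistinct, so counterstain their membranes on a parallel gold-labelled window. In a hood, washing between steps, apply 2% osmium tetroxide with 1.5% potassium ferrocyanide (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% osmium (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes).

Image in 10 mg/mL glucose to limit radical damage. Start at 20 to 30 kV with low current, focus beside the area of interest, and record overviews before moving to 10,000 to 20,000 times. Rescan one field to check for damage.

Alongside the unstained specimen, include a cell-free window exposed to filtered source water and every reagent, a biofilm given enhancer without gold, and a familiar vesicle-producing bacterium as a positive control. A dried, coated sibling links the results to your usual images.

If the biofilm proves too thick, confocal microscopy with DNA stain and lectins will show its architecture better. Confirm suspected vesicles by TEM and mineral composition by X-ray analysis.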